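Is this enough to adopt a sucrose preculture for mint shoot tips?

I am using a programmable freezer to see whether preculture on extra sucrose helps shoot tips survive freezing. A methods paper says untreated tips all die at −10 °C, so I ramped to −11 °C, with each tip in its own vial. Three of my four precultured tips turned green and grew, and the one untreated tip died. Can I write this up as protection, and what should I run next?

You cannot tell yet whether sucrose helps. A published killing temperature can trace back to a single specimen, and a slightly colder run can leave half the untreated material alive. Your one dead tip does little to exclude that. Here is how to proceed.

1. Report what you have as inconclusive. For 3/4 against 0/1, the one-sided Fisher's exact p-value is 0.4. With two deaths among five tips, chance alone puts one in the control vial two times in five.

2. Count the paper's untreated tips under conditions like yours. If all n died, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n). That is 95% for one, 39% for six and 10% for thirty. Differences in cooling rate or ice formation add uncertainty. If n is missing, the baseline is unverified, and your extra degree does not verify it.

3. Size the next run for controls that regrow. This is the most important step. For 80% power at two-sided 5% significance, use about 16p(1 − p)/d² + 2/d tips per group, with p the average survival rate and d the difference. Try several baselines. Against 90% with sucrose, you need about 14 per group if 30% of controls live, and 26 if half do.

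4. If tips are scarce, test just one sucrose concentration. Randomize at least six to each group, knowing that this catches only huge effects.

5. Freeze and thaw the groups together, and draw your conclusion from that comparison. Use the published baseline only if your conclusion also holds at its ceiling.

6. Choose a tissue damage score in advance and apply it to both groups. A green tip can be injured inside.

Evidence on how often lethal thresholds fail is thin, so do not treat half as a standard survival rate. If many recent untreated tips consistently die in your freezer, you can reasonably use fewer controls later.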